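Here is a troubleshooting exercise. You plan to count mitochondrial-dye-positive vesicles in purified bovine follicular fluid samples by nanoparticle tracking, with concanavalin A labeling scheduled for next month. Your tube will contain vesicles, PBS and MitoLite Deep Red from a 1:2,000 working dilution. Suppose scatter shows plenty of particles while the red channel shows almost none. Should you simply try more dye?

Yes. You may remember that MitoLite counts collapse when these vesicles receive concanavalin A at the same moment, which is why dual labeling begins with MitoLite. But look at the contents of this tube. There is no lectin in it, so there is no order to change.

Your working solution is fifty times weaker than the 1:40 dilution that suits these vesicles on a ZetaView, making too little dye the obvious suspect. Titrate upward toward 1:40, using 1 µL per 10 µL of vesicles, and measure again.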